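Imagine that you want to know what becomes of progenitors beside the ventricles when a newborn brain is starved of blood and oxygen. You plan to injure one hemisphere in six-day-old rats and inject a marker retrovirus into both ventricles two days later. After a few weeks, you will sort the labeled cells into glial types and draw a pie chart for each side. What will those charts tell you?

They will show shares, but the injured pie should really be drawn smaller. That side holds fewer labeled cells, presumably because injury removes dividing progenitors that the virus would have infected. So divide injured by opposite-side counts, two days after injection and again at the end. Call that R. If the final R is low, first try sampling 1/R times as much injured tissue. And remember that twice the slice of half the pie is the same helping. Multiply each fate's fold change in share by that region's final R before you conclude that its numbers grew.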